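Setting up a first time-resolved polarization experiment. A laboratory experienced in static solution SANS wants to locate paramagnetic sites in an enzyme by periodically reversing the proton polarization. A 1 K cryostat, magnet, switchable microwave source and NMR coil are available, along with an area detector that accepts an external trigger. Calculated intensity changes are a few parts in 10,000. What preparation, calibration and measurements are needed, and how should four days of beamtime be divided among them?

Plan to spend about half the time proving the measurement and half on the enzyme. First secure a neutron polarizer, flipper and guide field, which your list omits. The signal linear in proton polarization needs a polarized beam. Also check the counting budget: detecting a difference of 3 parts in 10,000 at five sigma takes about a billion counts, pooled over the useful Q range and frames, and more with background.

Before beamtime, prepare concentrated enzyme in roughly 1:1 deuterated glycerol and D2O, freeze it rapidly to a clear glass, and confirm site occupancy by EPR. Make a matched diamagnetic enzyme, a solvent blank and a reference known to polarize well, such as EHBA-Cr(V) in the same solvent. Calibrate NMR against the thermal signal, sweep the microwaves to find both polarization optima, and measure buildup times. Do this early, because fast-relaxing metal sites may not polarize at all. Balance the power at the two frequencies so that heating stays equal.

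Start with reversal every 5 to 10 seconds and frames of about 0.1 to 0.2 seconds, since local polarization spreads into the bulk within seconds. Drive the microwaves and detector from one clock, record events if possible, and log monitor, transmission, temperature and NMR. Flip the neutron spin every few cycles, because the true linear signal changes sign while most artifacts don't.

A multiwire detector can have its own frame-locked modulation as large as your signal, which mimics a transmission change in beam spots and spreads along the wires into low Q. Minimize leakage past the beamstop, and normalize frames to the monitor, not a beam spot. Detectors differ, so test yours early by running the solvent blank with identical cycling, framing and geometry. Removing the cycle mean leaves this artifact, so unless it is clearly negligible, also subtract the blank's time-dependent part.

Allow 12 hours for cooling, alignment, beam polarization and standard calibrations, then 12 for the reference and timing checks, and 8 for static enzyme curves at both polarizations. Give 40 hours to enzyme cycling, interleaved with 14 hours of controls: the cycled blank, off-resonance cycling and the diamagnetic sample. If the blank needs subtracting, shift enzyme time to it until their statistics are comparable. Keep 10 for sample changes and trouble.

Reduce the data as they arrive, fitting predicted difference curves for candidate sites, since solution averaging gives distance constraints rather than unique coordinates. If the reference shows nothing, fix that before continuing. If only the enzyme's time dependence is too weak, concentrate on static polarization contrast.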